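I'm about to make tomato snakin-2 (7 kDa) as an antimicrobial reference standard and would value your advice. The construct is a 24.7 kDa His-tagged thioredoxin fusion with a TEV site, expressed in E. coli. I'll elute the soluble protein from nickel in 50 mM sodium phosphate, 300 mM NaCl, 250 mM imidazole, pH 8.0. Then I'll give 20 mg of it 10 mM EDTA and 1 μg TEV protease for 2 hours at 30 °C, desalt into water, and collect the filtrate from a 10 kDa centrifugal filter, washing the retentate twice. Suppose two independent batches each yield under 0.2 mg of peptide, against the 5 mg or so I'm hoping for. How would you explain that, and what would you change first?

Start with what is available. Your 20 mg of fusion is about 810 nmol and contains 5.7 mg of peptide, so 5 mg needs nearly complete cleavage and recovery. A good nickel eluate and two agreeing batches say nothing about either step.

One microgram of TEV is about 0.037 nmol, so each enzyme molecule would have to cut some 22,000 substrates. TEV is slow, turning over roughly 0.2 times per second, which allows about 1,400 cuts in two hours. That releases around 7% of the peptide, or 0.4 mg, even at saturation. Subsaturating substrate and the salty, imidazole-rich buffer will probably lower this further. The shortage of enzyme alone therefore takes you most or all of the way to your result. Cutting at unintended sites is a poor explanation, given TEV's specificity and how little is present.

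The filter is a likely second loss. A 10 kDa rating does not promise free passage at 7 kDa, and a cationic peptide in pure water can also stick to the membrane or to retained acidic thioredoxin. This could cost a large fraction, but even perfect filtration cannot recover peptide that was never released.

I expect most of your snakin-2 to be in the retentate as uncleaved fusion, and I would change the protease dose first. Exchange into a low-imidazole cleavage buffer and use about 0.2 to 0.4 mg of TEV per 20 mg of fusion, overnight at room temperature. Avoid strong reduction with DTT, since snakin-2 depends on six disulfides. Run the digest, retentate and filtrate on a Tricine gel, looking for the 24.7 kDa band to give way to roughly 18 and 7 kDa products. If cleaved peptide then stays above the membrane, replace filtration with cation exchange or reversed-phase chromatography, and confirm the standard's intact mass.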